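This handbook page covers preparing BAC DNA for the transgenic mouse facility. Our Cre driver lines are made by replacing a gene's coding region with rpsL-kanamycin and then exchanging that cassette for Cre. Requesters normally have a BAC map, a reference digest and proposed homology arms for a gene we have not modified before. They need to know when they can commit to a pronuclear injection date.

The usual plan uses one cassette design, but the wrong orientation can leave no stable intermediate, even with a self-contained, temporary cassette.

1. Build both orientations by exchanging the primers' cassette-binding segments. Human transthyretin needs the cassette opposite to the gene, but one locus cannot predict yours.
2. Retransform and regrow verified clones, because junction PCR cannot establish stability. Keep whichever version retains its digest and streptomycin sensitivity.
3. Insert Cre in the gene's direction so that the gene's promoter drives it. Book injections after verifying the final BAC.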